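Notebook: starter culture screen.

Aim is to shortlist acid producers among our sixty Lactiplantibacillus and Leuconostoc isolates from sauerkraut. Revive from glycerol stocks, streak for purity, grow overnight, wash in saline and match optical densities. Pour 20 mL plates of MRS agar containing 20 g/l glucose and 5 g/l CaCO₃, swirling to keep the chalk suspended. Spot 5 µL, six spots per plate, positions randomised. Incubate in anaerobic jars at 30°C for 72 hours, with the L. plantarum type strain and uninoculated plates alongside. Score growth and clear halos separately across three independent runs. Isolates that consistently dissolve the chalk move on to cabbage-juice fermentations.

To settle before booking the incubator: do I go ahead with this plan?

If this shortlist later disappointed us, even though the type strain cleared its chalk and the blanks stayed cloudy, where would we have gone wrong? One possibility is that we missed Leuconostoc, which makes about one lactic acid per glucose where our control makes two. Roughly, we have 110 mM glucose and 50 mM carbonate, which takes at most about 100 mM acid to dissolve. Even a heterofermenter should therefore clear a local zone, especially as glucose diffuses towards the spot. Its halo may be smaller, but we are selecting on consistent clearing, so that should not exclude it. Both genera generally grow on MRS at 30°C, and scoring growth separately exposes any exceptions.

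Could we instead credit an isolate with clearing it did not cause? The medium is mildly acidic, and carbon dioxide in the jar can dissolve some chalk, but both act across the plate and would show in the blanks. Acid from a strong neighbour is something the blanks cannot reveal. Still, six spots on a standard plate can sit roughly 25 to 30 mm apart, and the chalk consumes acid as it spreads. Large halos might touch by 72 hours, but an inactive isolate is unlikely to acquire its own centred halo in three randomised positions. Swirling and repeated pours similarly make thin patches of chalk an unlikely explanation.

Finally, clearing on rich, buffered agar does not tell us how quickly an isolate will acidify cabbage or how well it tolerates low pH. Most of these isolates may also pass, since both genera make acid. That would leave us with a long shortlist, but a truthful one, and the cabbage-juice fermentations are the right place to separate them on performance.

I am fairly confident that the risk of a misleading result is low for this first screen. We can book the incubator and go ahead as planned.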